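Reading hastily, I would have said that disrupting actin makes endothelial secretory granules fuse with one another. But the drug alone does little. The large rise comes when a labelling antibody is also present, trapping cargo at the exit sites.

I could equally have dismissed a mutation in the yeast prion protein Sup35, whose effect on aggregate size vanishes when a tagged tracer fragment is added. In both cases every group gets the label, yet the comparison is distorted.

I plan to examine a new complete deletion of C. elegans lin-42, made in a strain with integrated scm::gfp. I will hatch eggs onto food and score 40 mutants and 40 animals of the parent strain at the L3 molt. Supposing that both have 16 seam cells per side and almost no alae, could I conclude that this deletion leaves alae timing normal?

My groups also share a label in the working tissue, and sharing won't cancel an effect that shows in only one of them. The reporter matches the antibody or tracer, and my deletion matches the drug or mutation. The parent has no early alae to suppress, so I risk a false negative, as with Sup35.

I couldn't draw that conclusion. The scm::gfp array can almost wholly conceal precocious alae in a lin-42 null while leaving seam counts normal, and I should suspect it with this allele too. I will cross the array out, score at least 20 marked and 20 unmarked mutants together by DIC, and compare the any-alae and complete-alae fractions with Fisher's exact test. The unmarked animals will define the deletion's phenotype.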